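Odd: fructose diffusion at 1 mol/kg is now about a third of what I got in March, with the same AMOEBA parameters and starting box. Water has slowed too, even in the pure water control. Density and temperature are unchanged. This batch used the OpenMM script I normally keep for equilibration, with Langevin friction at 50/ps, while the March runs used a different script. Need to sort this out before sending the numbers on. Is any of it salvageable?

The 50/ps friction is almost certainly the cause. Your equilibrium results are salvageable, but the diffusion coefficients need rerunning. Langevin dynamics applies drag to every atom, and at that setting it erases velocity memory in about 20 fs. That is enough to slow both water and fructose by roughly the amount you see while leaving temperature and density correct.

You can keep densities, radial distribution functions, hydrogen bond counts and conformer populations, provided they converged despite the slower motion. Hold back diffusion, viscosity, rotational correlation times and hydrogen bond lifetimes. I would not rescale them using the water control, because friction need not slow solute and solvent by the same factor.

The final frames are good starting points. Run NVT at the average equilibrated volume using NoseHooverIntegrator with a collision frequency around 1/ps, or NVE using VerletIntegrator. For flexible AMOEBA water, 0.5 fs is a safe single time step. Use mutual polarization converged to 0.00001, tightening to 0.000001 and checking energy drift for NVE. If keeping the current script is easier, friction of 0.1/ps or less usually leaves only a small bias.

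Confirm with pure water first, which takes only a few hundred picoseconds. You should recover your March value, around 2 × 10⁻⁵ cm²/s for standard AMOEBA water near 298 K. If it stays slow, check the frame interval assumed by the analysis, since the scripts may save at different rates, and then coordinate unwrapping.

For fructose, start with three to five independent runs of about 10 ns, discard the first 100 to 200 ps, and fit the linear part of the center-of-mass mean squared displacement. Treat the finite-size correction identically in both batches. If the numbers must go out today, send the March values once you have confirmed that script used NVE or a gentle thermostat.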